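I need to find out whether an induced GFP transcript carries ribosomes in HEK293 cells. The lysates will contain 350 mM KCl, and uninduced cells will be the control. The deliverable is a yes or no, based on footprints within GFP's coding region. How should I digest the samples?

One ingredient will be concentrated throughout, and such ingredients can sway the step they're supposed to support. Simply swapping the buffer sugar can decide whether Ilyonectria fungi take up DNA, though the reason is unknown.

Here salt acts as a digestion condition, and is no wash. It may slow micrococcal nuclease, sparing 3′UTR fragments that lower salt or heavier digestion would remove. Labs disagree, so I'd check that on split lysate if I were measuring 3′UTRs.

But extra reads beyond the stop codon can't create footprints within GFP's coding region, so they can't change my answer. I'll use the ordinary digest: 100 units of micrococcal nuclease with 5 mM calcium, for 45 minutes at room temperature, then compare coding reads with the uninduced control.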